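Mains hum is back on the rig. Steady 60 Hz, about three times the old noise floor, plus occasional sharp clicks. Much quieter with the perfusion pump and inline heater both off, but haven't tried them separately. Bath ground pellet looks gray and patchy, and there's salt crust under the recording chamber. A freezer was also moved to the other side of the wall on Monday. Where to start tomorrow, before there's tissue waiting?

Start with the salt crust and the ground pellet. Salt creates a leakage path to the stage, and a failing reference lets in pump and heater noise. With the power off, wash under the chamber with distilled water, dry it thoroughly and find the leak. Gray is normal for silver chloride, but patchy is suspect, so fit a fresh pellet and check its connection.

Then put an electrode in saline and record a minute each with both devices off, pump only, both on, and briefly heater only at a low setting with the line full. If hum follows the heater, ground its housing to the rig's single ground point and move its cable away from the headstage. If it follows the pump, break the fluid path with drip chambers on inflow and outflow. Clicks in time with the rollers suggest static, while clicks as the heater cycles suggest switching. Also watch for bubbles and slurping suction.

The freezer comes last, since switching off your own equipment removes most of the noise. If what remains tracks its compressor, move the rig's power strip to another circuit.

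Should hum persist, gravity feed and a water jacket can get you through the day. Leave the notch filter as a last resort, and save a clean trace for future comparison.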